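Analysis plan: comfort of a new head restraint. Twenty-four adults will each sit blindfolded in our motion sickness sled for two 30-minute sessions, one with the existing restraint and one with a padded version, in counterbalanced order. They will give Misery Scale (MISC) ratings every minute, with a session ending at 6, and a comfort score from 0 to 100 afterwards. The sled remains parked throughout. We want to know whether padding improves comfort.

The usual stopping rule and a paired comparison are appropriate. Ending at MISC 6 becomes unreliable when sustained provocative motion drives symptoms, because mild nausea can then turn into vomiting within seconds, even following a plateau. Here the sled is parked and participants see no moving scene, so nothing drives that escalation. We will retain 6 as a general welfare limit, with ordinary consent and cleaning arrangements.

For each participant, we will subtract comfort with the existing restraint from comfort with padding. We will report the mean difference and its 95% confidence interval, calculated as mean ± t × s/√n. Here s is the standard deviation of the differences, n is the number of complete pairs, and t is the critical value with n − 1 degrees of freedom.

We will plot the differences by session order and inspect them for outliers. Each session's highest MISC rating will be tabulated by restraint, and any early withdrawal will be listed with its reason. An interval wholly above zero will support improved comfort.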